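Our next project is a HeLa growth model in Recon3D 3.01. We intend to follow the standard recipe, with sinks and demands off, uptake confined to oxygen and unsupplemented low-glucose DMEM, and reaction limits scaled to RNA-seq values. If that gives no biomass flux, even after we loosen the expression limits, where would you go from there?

I'd turn from how much flux is allowed to whether a path exists. Your recipe switches off the model's built-in reservoirs, and anything that was available only from a reservoir then becomes unreachable. Wider bounds cannot help a reaction that was never written.

In this model, the unreachable material includes lysophosphatidic acid, and with it phosphatidylcholine, phosphatidylethanolamine and phosphatidylserine. You should therefore expect zero growth, and could easily discard good expression data while hunting for the reason.

Those lipids use the abstract acyl groups Rtotal, Rtotal2 and Rtotal3, which Recon3D 3.01 has no means of building. By default, a triglyceride sink acts as their source, but restoring it would also feed your cells carbon and energy absent from DMEM. Instead, write a reversible cytosolic reaction combining one stearoyl-CoA, one palmitoyl-CoA, one oleoyl-CoA and one octadecadienoyl-CoA into four Rtotal-CoA. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.

With expression limits off, use temporary demands to test each donor, choosing an isomer other than linoleate. Then confirm phospholipid synthesis and growth, rule out ATP or carbon production without uptake, and put the expression limits back.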